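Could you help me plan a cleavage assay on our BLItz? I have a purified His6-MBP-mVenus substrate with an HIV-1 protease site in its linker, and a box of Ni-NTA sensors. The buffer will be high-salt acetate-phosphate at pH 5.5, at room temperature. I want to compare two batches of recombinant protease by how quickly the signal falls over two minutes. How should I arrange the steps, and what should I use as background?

Expect signal to fall during a first tube wash and stop falling in a following drop, so that first slope would overstate your background. The drop may be responsible, or loose protein may simply have gone.

Load 14 µM substrate for 60 seconds in a 4 µL drop. Wash for 60 seconds in a 250 µL tube, then for 30 seconds in a 4 µL drop of reaction buffer. Run proteolysis in a 4 µL drop. Repeat the whole sequence with buffer alone and with inactive enzyme, and compare your batches once both controls stay nearly flat.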